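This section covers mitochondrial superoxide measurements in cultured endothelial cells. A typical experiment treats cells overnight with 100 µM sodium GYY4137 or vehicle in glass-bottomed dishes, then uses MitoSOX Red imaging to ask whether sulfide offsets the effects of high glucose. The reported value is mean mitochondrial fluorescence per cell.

Remove the donor before loading the dye, and test the pair without cells before starting. Pipetting MitoSOX into the treatment medium risks quenching the probe, which would look like strong protection. This concern rests on limited evidence from worm plates, so both the interference and this workaround need checking in culture.

1. Prepare cell-free dishes containing vehicle, donor, dye with vehicle, and dye with donor. Match your intended medium, mixing order and incubation, then compare color and fluorescence. Without cells, a difference cannot reflect mitochondrial biology.
2. Repeat in buffer with xanthine and xanthine oxidase. Generating superoxide makes a loss easier to see, because the unoxidized probe is faint.
3. Compute (dye with donor − donor blank) / (dye with vehicle − vehicle blank). A result below one, outside replicate variation, makes co-incubation unreliable. Unstained cells and oxidant-only controls cannot provide this information.
4. Treat the cells without dye, then rinse three times with warm buffer to remove extracellular donor.
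5. Load every dish from one donor-free MitoSOX solution, at the concentration established for your cell line. This is the most important step, since it offers all groups the same amount of working probe.
6. Incubate in darkness only until vehicle cells are clearly above autofluorescence, because treatment effects may decay after washout.
7. Rinse away free dye, image at fixed settings, and analyze raw files so that intensities are comparable.
8. Include a control dish given donor briefly before the first rinses. Weak staining here suggests carryover, although normal staining cannot exclude interference from donor accumulated inside treated cells.
9. Measure membrane potential in sister dishes, because depolarized mitochondria accumulate less MitoSOX.
10. Confirm any decrease with an independent readout, such as a genetically encoded mitochondrial redox sensor. Investigate readings near background as possible probe failure before interpreting them.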